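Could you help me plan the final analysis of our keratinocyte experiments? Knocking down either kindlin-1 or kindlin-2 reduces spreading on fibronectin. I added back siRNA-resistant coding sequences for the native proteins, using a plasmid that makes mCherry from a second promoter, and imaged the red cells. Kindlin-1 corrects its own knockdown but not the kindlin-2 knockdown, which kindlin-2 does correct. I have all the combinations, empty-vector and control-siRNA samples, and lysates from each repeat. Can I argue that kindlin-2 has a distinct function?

Yes, provided the routine checks hold. I would hesitate if the failed rescue came from a fusion, because a tag can spare enough function for self-rescue while preventing a protein from replacing its paralog. That result would need repeating with untagged protein. Your mCherry is made separately and your kindlins are already untagged, so you can go ahead with the data you have.

1. Blot the lysates to confirm that each siRNA depleted its target and that your constructs were expressed. Look particularly at kindlin-1 in the kindlin-2 knockdown, allowing for the fraction of cells transfected. Too little protein would make its failure uninformative.

2. Apply the same mCherry threshold and cell-outline settings to every condition, and measure spread area with the sample names hidden.

3. Calculate a mean for each condition in each independent experiment. Use those means as your replicates, since cells sharing a dish are not independent.

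4. Compare every add-back with both the matching empty-vector knockdown and the control-siRNA cells. The first comparison shows whether spreading improved, and the second shows whether a defect remains. Give confidence intervals, because a nonsignificant difference can conceal a partial rescue.

5. Check that the numbers support all three parts of your argument: kindlin-1 corrects its own depletion, kindlin-2 corrects its own depletion, and adequately expressed kindlin-1 leaves the kindlin-2 defect in place.

6. Analyze kindlin-2 in the kindlin-1 knockdown as its own question, since substitution can run in just one direction.

If those checks pass, write, "Untagged kindlin-1 rescued its own depletion but did not restore spreading after kindlin-2 depletion, supporting a kindlin-2-specific function in these cells." State the expression levels alongside it. Keep the conclusion to spreading on fibronectin, as the two proteins might still substitute for each other in another assay.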